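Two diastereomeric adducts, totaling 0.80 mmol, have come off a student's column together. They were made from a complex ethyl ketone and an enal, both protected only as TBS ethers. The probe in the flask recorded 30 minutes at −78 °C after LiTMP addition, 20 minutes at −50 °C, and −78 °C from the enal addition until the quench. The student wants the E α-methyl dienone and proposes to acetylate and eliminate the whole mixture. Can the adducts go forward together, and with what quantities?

The answer follows from how the double bond forms. Aldol addition creates stereocenters at the α- and β-carbons, which accounts for the diastereomers. Acetylation makes the β-oxygen a leaving group, and elimination removes both stereocenters. Different adducts can therefore give the same alkene, which is why they are usually pooled.

That reasoning can fail when a complex ketone is enolized with LiTMP above −30 °C. The final product can then contain about a quarter Z, possibly because warming changes the adduct mixture and the adducts eliminate with different selectivities. The mechanism is unproven, and for enals that proportion is only a planning estimate.

Here the probe shows that the enolate went no higher than −50 °C. Cold enolization works with enals too, so the student should proceed with the pooled material as proposed.

1. Dissolve the 0.80 mmol of adducts in THF and cool to 0 °C. Add 5 equivalents of DMAP (4.0 mmol) and 4 equivalents of acetic anhydride (3.2 mmol), then stir for 30 minutes.
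2. Quench with pH 7 buffer, extract and purify, keeping the diastereomeric acetates together.
3. Dissolve the acetates in THF and add 35 equivalents of DBU, based on the amount recovered. Full recovery would require 28 mmol, or about 4.2 mL. Stir overnight at room temperature.
4. Quench with pH 7 buffer, extract, and record a proton NMR spectrum of the crude product.
5. Find the β-vinyl signal of the E dienone near δ 7.0. Any Z counterpart normally lies upfield. Since each signal represents one proton, the E fraction is the E integral divided by the sum of the two.
6. Purify the dienone and confirm its geometry by an NOE between the α-methyl group and the γ-proton.

The student can expect excellent E selectivity and roughly 60–65% yield from the original ketone. Separating the adducts first would cost time and material unnecessarily.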